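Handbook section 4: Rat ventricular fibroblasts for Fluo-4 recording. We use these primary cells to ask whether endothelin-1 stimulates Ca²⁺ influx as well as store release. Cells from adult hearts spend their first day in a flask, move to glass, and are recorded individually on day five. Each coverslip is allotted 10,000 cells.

1. Seed the allotment as a 10 µL bead, under 6 mm wide, on dry glass to exceed roughly 300 cells/mm². Spreading eases outlining, but sparse mouse cardiac fibroblasts turn myofibroblast-like and can lose angiotensin II-evoked influx.
2. Keep it humidified for 1–2 hours before gently adding 1–2 mL of medium, so cells attach close together.
3. Record centrally, because the rim is sparse.
4. Check influx and α-smooth muscle actin across several densities first, because this provisional mouse target may not transfer to rats or endothelin-1.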